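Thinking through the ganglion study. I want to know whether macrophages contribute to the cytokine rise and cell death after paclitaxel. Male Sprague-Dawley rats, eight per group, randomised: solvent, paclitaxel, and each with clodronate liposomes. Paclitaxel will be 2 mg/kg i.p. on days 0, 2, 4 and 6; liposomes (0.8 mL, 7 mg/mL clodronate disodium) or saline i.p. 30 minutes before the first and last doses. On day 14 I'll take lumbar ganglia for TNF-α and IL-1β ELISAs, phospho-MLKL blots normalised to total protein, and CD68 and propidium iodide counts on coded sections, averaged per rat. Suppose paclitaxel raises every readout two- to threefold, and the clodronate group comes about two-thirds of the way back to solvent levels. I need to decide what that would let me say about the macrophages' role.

Consider what paclitaxel meets on days 0 and 6. It enters a cavity that received liposomes half an hour earlier, and some will partition into their bilayers, which saline doesn't control for. However, membrane-bound paclitaxel exchanges readily with its solubiliser and with proteins, so delayed absorption is likelier than permanent loss. The doses on days 2 and 4 arrive after most liposomes have cleared. Even losing both affected doses entirely would only halve exposure, so the likely partial loss is a poor explanation for a two-thirds reversal.

A macrophage that swallows the carrier could also change its cytokine output in response to the lipid. But these liposomes deliver clodronate with that lipid, and cells taking up much of it die within a day or two. You sample eight days after the last injection, when a transient lipid effect should have faded. Empty liposomes would tighten the comparison, but I wouldn't expect them to reproduce the rescue.

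The cells most exposed are peritoneal, liver and spleen macrophages and circulating monocytes, while ganglion residents may be partly spared. Some repopulation will occur by day 14, but that would tend to shrink the rescue. Your CD68 counts show directly whether ganglion accumulation was still reduced, and the clodronate-only group shows whether the baseline moved.

With that baseline steady and CD68 reduced, your result would support saying that clodronate-sensitive macrophages or their monocyte precursors contribute substantially to the cytokine rise and cell death, with phospho-MLKL consistent with necroptosis. This assumes propidium iodide is given before fixation, so that it reports leaky membranes. You couldn't assign macrophages exactly two-thirds of the effect, since depletion is incomplete, or distinguish residents from recruits. Showing that the dying cells are neurons would need a co-stain, and showing that these cytokines kill them would need blockade.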